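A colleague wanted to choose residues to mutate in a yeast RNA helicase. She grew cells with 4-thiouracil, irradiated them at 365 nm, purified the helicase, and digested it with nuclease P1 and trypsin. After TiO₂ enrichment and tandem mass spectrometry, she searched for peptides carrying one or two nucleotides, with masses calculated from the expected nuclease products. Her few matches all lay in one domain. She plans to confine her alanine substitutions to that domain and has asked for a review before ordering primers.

Most people would begin as she did, allowing one phosphate per nucleotide because P1 leaves 5′-monophosphates. Yet the commonest adduct in this preparation can be a single nucleotide with two phosphates. Neither her mononucleotide nor her dinucleotide masses would match it, so the apparently empty domains may still contact RNA. The primers should wait for a new search.

The essential change is to enter 4-thio-UMP − H₂S + HPO₃ (+385.9916 Da) beside the monophosphate (+306.0253 Da). A pilot should also try the monophosphate extended by C, U, A or G (+611.0666, +612.0506, +635.0778 and +651.0727 Da), with variants for extra HPO₃ (+79.9663 Da) and retained H₂S (+33.9877 Da). She should drop extras that lack convincing spectra, since they invite false matches.

She should allow attachment to any residue and at least two missed cleavages. The adducts should be cleavable, leaving fragments with the whole adduct, its phosphate-loss products, the base (+94.0167 Da) or nothing. The best remnant set is the one giving the most spectrum matches at 1% false discovery rate.

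Protein phosphorylation stays out of this search. However, a phosphopeptide bearing the monophosphate weighs exactly as much as the plain peptide bearing the diphosphate, so she needs several fragments showing unphosphorylated serine, threonine and tyrosine. She should also treat a parallel sample with lambda phosphatase, which acts poorly on nucleotides, and verify in a separate search that ordinary phosphopeptides decline. If the diphosphate matches persist, the extra phosphate is probably on the nucleotide. If they vanish, she should suspect phosphopeptides.

Evidence for this adduct's dominance is limited to one laboratory, so she should tally her own adducts. She can then choose mutations from sites that fragment ions locate clearly, in whichever domain they fall.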